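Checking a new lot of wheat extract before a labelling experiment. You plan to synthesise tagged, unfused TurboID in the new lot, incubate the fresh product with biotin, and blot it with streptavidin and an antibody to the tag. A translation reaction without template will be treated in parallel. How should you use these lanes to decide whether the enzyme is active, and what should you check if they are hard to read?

Read the enzyme's own band in the usual way. That reading misleads with unfused AirID from wheat extract or E. coli, which shows no detectable self-band even when active and needs an acceptor-peptide substrate. Your enzyme is freshly made cell-free TurboID, which does label itself, so the planned lanes will answer the question.

1. Set aside a sample of the fresh translation product before adding biotin. This records any label picked up during synthesis.
2. Add the same amount of biotin to the TurboID reaction and the no-template reaction, and incubate them together under your normal labelling conditions.
3. Stop the reactions in SDS sample buffer, heat them, and load equal volumes beside the starting sample and a size marker.
4. Transfer the proteins and block with a reagent suitable for streptavidin detection, such as BSA. Milk contains biotin and can interfere.
5. Probe for biotin and for the tag. The tag shows whether TurboID was made and where it runs.
6. Compare the biotin signal at that position with the no-template lane. A band above the control shows activity.

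If the tag signal is missing, check the template, translation reaction and antibody before judging catalysis. If the tag is present but the biotin band is missing, check the biotin stock and run a known biotinylated protein to test detection. If both reactions show the same bands, treat those as extract background, and resolve any that overlap TurboID before scoring it.

Keep this procedure for fresh cell-free product. TurboID purified from E. coli arrives already labelled, and that band shows only that it was active during expression. A self-band also says nothing about partner specificity, which needs its own controls in the later experiment.

When the fresh TurboID gives a band above the no-template control, accept it as active and proceed with the labelling experiment.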